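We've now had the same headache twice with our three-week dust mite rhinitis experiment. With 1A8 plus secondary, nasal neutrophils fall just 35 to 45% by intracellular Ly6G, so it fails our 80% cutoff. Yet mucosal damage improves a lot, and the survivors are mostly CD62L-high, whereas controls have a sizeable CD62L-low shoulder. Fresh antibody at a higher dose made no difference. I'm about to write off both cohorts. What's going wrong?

Possibly nothing, so keep both cohorts. My best bet is that you're removing the Siglec-F+ nasal neutrophils, which tend to be CD62L-low and more activated. Over weeks, 1A8 plus secondary can suppress them while many Siglec-F− cells persist, so a pooled count hides the loss. This doesn't hold everywhere, so check it in your model.

Start by reanalysing your files for absolute CD62L-low and CD62L-high counts per nose as a rough proxy, and compare these with damage within each group. Report the missed cutoff, and label this analysis exploratory.

Next time, split CD11b+ intracellular Ly6G+ cells by Siglec-F using a fluorescence-minus-one control. Eosinophils are Siglec-F+ but Ly6G−. Keep Siglec-F and CD11c out of dump channels. Count both subsets in nasal tissue on days 7, 14 and 21, prespecifying your 80% cutoff for each. Keep digestion times identical, since CD62L sheds readily, and ensure controls receive the secondary too.

Three other explanations are worth separating.

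- Aged or activated cells are being replaced by young marrow emigrants, which fits the failure of a higher dose. Add CD101, CXCR2 and CXCR4.
- The survivors are inside vessels, hiding better tissue depletion, though this is less likely in nose than lung. Give intravenous anti-CD45 three minutes before collection, and stain existing sections for S100A9 to locate them.
- CD62L-low cells fall because the mucosa is healthier, or because antibody binding alters recruitment. Sample before damage diverges to see which changes first.

I wouldn't raise the dose again. Protection would implicate the lost subset, but the antibody targets both. Confirm with an independent approach, such as CXCR2 inhibition, then compare sorted subsets for epithelial damage in culture before calling either pathogenic.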